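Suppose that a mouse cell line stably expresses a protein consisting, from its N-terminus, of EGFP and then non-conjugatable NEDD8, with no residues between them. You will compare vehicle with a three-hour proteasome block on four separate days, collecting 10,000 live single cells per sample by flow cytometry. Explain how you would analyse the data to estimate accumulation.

Model answer. The analysis converts fluorescence into abundance for a protein whose two domains touch. A tightly attached partner can darken a fluorophore, probably by obstructing its folding or maturation, and accumulation is then underestimated. With NEDD8 in mammalian cells, this happens when it is fixed directly to GFP's N-terminus, an arrangement that needs a spacer of about eight residues.

Here EGFP comes first, so that junction does not exist, and NEDD8 at the C-terminus does not show the loss. Ordinary analysis is appropriate.

Subtract the mean autofluorescence of parental cells from each sample's mean, and calculate the treated-to-vehicle ratio for each day. Average the four log ratios, find their confidence interval, and convert back to a fold change. The sample size is four independent experiments, however many cells each tube contains.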